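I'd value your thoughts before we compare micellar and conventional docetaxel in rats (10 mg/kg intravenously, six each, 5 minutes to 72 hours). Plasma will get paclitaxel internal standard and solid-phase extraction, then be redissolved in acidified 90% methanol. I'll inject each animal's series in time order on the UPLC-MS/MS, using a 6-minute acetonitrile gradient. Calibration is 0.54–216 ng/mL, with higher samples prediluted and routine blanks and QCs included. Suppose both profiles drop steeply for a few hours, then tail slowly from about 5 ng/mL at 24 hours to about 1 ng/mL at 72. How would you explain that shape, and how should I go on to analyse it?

A steep fall followed by a slow tail is what I'd expect from docetaxel. It is lipophilic and binds extensively in tissues, so early on plasma loses drug to both distribution and hepatic clearance. Later, slow return from the tissues limits the decline.

With a tail this low, I do wonder about injector carryover, so let me put rough numbers on it. Predilution keeps injections at or below 216 ng/mL, and a carryover of, say, 0.1% from that would add about 0.2 ng/mL to the next one. But you inject in time order, so each late sample follows one containing only a few ng/mL. Even 1% of 5 ng/mL is just 0.05 ng/mL, and the step from one rat's last sample to the next rat's first runs from low to high. Carryover large enough to create the tail would also be obvious in your blanks. It doesn't explain this shape, and 1 ng/mL is nearly twice your lowest standard, so I'd keep those points.

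A fivefold fall over 48 hours gives a terminal rate constant of about 0.034 per hour, or a half-life of roughly 21 hours. The area from 24 to 72 hours is then about 120 ng·h/mL, with only about 30 more extrapolated beyond that, so the early hours should dominate exposure.

I'd read this as real multiphasic disposition with both formulations. Run a non-compartmental analysis for each rat, using linear-up/log-down integration, back-extrapolation to time zero for a bolus, and at least three terminal points. Report AUC, clearance, steady-state volume, mean residence time and terminal half-life for total plasma docetaxel. To describe the phases, fit weighted two- and three-compartment models and choose by residuals and AIC. Then compare the formulations on log-transformed AUC and clearance, giving geometric mean ratios with confidence intervals for six rats per group.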